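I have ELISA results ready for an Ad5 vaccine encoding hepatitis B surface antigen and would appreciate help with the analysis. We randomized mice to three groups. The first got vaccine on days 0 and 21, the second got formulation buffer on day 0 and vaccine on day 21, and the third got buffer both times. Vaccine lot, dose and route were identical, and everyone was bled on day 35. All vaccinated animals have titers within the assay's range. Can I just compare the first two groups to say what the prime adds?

Titers like these reflect the final injection acting on whatever immunity the earlier one left behind, both to the antigen and to its carrier. That causes trouble when the single-dose group is first given empty Ad5. Such mice usually respond poorly to the later vaccine, making the prime look more valuable than it is. Your single-dose mice received buffer, so they reached day 21 with no vector exposure. Your proposed comparison is the right one.

Take log10 of each titer and subtract the second group's mean from the first group's. Use a two-sided Welch test and obtain the 95% confidence interval for that difference. Raise 10 to the power of the difference and of both limits to express the result as a ratio of geometric mean titers. The third group shows assay background.

Report this ratio as the total antibody gain from priming. You need no additional arm for that claim. Experience with repeated Ad5 dosing is mixed across labs, so check whether your own interval excludes a ratio of one before claiming a benefit.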